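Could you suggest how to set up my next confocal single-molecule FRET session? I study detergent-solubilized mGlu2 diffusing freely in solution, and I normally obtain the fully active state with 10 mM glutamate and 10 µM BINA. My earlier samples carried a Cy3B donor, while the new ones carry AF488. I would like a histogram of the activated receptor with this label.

Use 1 µM BINA and keep the glutamate at 10 mM. BINA adds fluorescent background when excited at 488 nm, so your usual 10 µM can bury bursts that no subtraction will restore. With saturating glutamate, the lower dose should leave bursts distinguishable and still fully reorient the Venus flytrap domains. Dilute your stock tenfold to keep the solvent unchanged. This advice rests on limited, qualitative evidence, so record protein-free blanks with and without BINA, and check that both doses give the same active fraction on a green-excited reorientation sensor.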